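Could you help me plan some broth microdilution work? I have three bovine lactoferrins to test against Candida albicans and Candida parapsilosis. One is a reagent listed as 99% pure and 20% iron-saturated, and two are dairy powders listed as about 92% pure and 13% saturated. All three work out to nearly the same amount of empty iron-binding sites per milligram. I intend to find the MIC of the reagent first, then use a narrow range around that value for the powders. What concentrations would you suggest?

Run all three on SDS-PAGE before choosing any range, because fragment content may matter far more than your certificates suggest. Load about 2 μg to see the main band and 100 μg to expose minor fragments. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Include the reagent, since research grades can contain fragments too.

Some lactoferrin fragments are much more antifungal than the whole protein, and counting empty sites misses them. If your reagent is intact and your powders are fragment-rich, allow for powder MICs 8- to 16-fold lower, well outside a narrow range. Stripping the reagent's iron is unlikely to close that gap.

Then proceed as follows.

1. Split each product three ways. Leave one portion untreated. Dialyse the second against pH 3 citrate for a day and water for another. Give the third ferric nitrilotriacetate at two irons per protein, then dialyse it.
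2. Remeasure protein, so that dilution does not pass for lost activity. Measure iron by ICP-MS, and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
3. Test all nine portions together, with one medium and endpoint, in twofold steps from 1 to 1,024 μg/ml.
4. Read the iron effect within each product and the source effect across the depleted portions. A difference of one well is inconclusive.

Your powders may stay active after dialysis and fail after iron loading. That would not prove that binding capacity explains their advantage. Fragments can be retained in the bag, and iron-loaded protein resists the proteolysis that might release more peptides.

The expected gap rests on few products, and its link to fragments is correlational. You can check it by testing size fractions of a powder or a controlled digest of intact material.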